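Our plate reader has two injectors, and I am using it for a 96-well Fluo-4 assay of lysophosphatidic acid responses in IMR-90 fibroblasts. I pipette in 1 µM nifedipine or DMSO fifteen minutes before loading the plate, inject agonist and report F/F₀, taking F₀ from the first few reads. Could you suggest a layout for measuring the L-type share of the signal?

Reserve the first wells for depolarisation with 50 mM KCl, replacing equimolar NaCl. Without a signal there, agonist-responsive cells probably have no L-type share. Then move nifedipine into an injector, because it may elevate Ca²⁺ unaided, inflating F₀ and imitating inhibition. This is not established for every line. Read two minutes for F₀, inject drug or DMSO, and keep reading for ten minutes before the agonist. If nifedipine wells rise above DMSO wells, abandon that comparison and validate a blocker from another class. Trust only one that is inactive alone and reduces both responses.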